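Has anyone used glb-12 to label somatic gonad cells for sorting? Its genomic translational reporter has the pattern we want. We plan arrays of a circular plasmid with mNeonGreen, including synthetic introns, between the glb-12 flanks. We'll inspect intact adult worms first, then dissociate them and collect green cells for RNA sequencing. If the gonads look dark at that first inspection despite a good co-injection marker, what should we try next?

Best answer: Damage during dissociation is the standard suspect in sorting work, but you'll be looking before any digestion. Think instead about reducing a complete gene to its outer pieces. Regulatory sequences can be scattered through the transcribed region, so a trimmed version may lose particular tissues from its pattern.

Your plasmid omits the native glb-12 introns, without which these flanks don't drive somatic gonad expression. They probably contain enhancers, and the synthetic introns in mNeonGreen can't cover for them. Any green cells you did collect could belong to another tissue.

You can restore them without cloning. Amplify intron 1, the intron 2–3 region and intron 4 from genomic DNA, clean up the products, and co-inject each at 2–6 ng/µL. I'd also amplify your cassette as a linear product and start at 50 ng/µL, because the fix is known to work with linear DNA and is uncertain with circles. If you must keep a plasmid and it stays dim, build the introns into it. Before sorting, confirm somatic gonad labelling in at least ten animals from several lines against the genomic reporter.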